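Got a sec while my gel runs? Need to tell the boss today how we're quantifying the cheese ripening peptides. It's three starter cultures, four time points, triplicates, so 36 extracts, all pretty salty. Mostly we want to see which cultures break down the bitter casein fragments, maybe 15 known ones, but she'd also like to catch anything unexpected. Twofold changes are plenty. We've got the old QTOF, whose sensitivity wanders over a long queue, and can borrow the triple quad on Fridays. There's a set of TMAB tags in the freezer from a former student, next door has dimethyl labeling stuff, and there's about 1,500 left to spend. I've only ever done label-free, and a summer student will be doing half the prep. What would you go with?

I'd go label-free, with targeted MRM on the triple quad for the 15 bitter peptides and a short QTOF survey for surprises. Twofold changes are well within reach, you already know the workflow, and it keeps the student's prep simple.

Spend the money on C18 cartridges, crude synthetic versions of your targets to establish retention times and transitions, and two or three heavy peptides if quotes allow. Otherwise, inexpensive nondairy peptides will do as internal standards. Extract equal cheese weights, spike the standards before cleanup, wash the salt out with 0.1% formic acid and elute with about 70% acetonitrile, since bitter peptides tend to be hydrophobic. Normalize to the standards and cheese dry weight, because total peptide content rises during ripening.

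Use the first Friday to choose three transitions per peptide and check linearity and carryover with a pool of all the extracts. Then run one complete replicate set of 12 on each of three Fridays, in random order, with that pool every five or six injections. Aim for pool CVs below 20%. With a 20-minute method, you could also fit all 36 into one overnight queue.

For the unexpected peptides, combine the triplicates into 12 samples and run them on the QTOF in short blocks, bracketed by the same pool to correct drift. Do this early so you can add interesting candidates to the MRM list and confirm them in the individual extracts.

Dimethyl labeling against a pooled reference is the fallback if you lose the Fridays or discovery becomes the priority, since paired measurements cancel drift. I'd leave the TMAB in the freezer, as it may have hydrolyzed and adds fiddly chemistry. Some batches also carry impurities that modify Tyr, His and Cys, which could skew ratios for any bitter fragments containing them. Have the student practice on spare extract, and split every culture and time point between you so that handling can't masquerade as biology.

You can tell the boss: "Label-free on the triple quad, with a QTOF survey, in about a month and within budget."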